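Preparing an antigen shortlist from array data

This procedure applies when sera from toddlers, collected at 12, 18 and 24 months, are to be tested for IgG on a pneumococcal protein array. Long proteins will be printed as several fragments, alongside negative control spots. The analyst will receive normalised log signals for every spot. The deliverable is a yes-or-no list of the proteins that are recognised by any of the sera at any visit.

A list made hastily by averaging fragments could omit a real antigen, because one well-bound fragment can be pulled towards background by its unbound neighbours. The usual score, the brightest fragment, suits this job.

That score does cause trouble when the aim is to follow change. In heavily colonised infants, one region of ZmpB stays bright at every age and hides maturing responses to the rest, so trend analyses need fragment plots and sometimes separate reporting. Although these sera span several ages, the list asks only whether a protein is ever recognised. One specifically bound fragment answers that, whether or not its signal changes.

1. Match every fragment to its parent protein. The array measures fragments, but the list must name proteins.

2. Apply the usual spot quality checks. A maximum rests on a single reading, so dust or a printing fault could otherwise create a hit.

3. For each serum, take the highest normalised log signal among each protein's fragments. This preserves evidence of binding even when it is confined to one region.

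4. Compare that value with the negative controls, using the assay's normal positivity rule. Every protein has a brightest fragment, including those that no antibody binds, so being brightest is not enough.

5. Mark a protein as recognised if it passes in any serum. A fragment that is equally bright at all three visits counts, because recognition does not require a rise.

6. Record which fragment supported each call. This lets a colleague trace the result to its spot.

7. Issue the list on the basis of these maximum scores. Separate age curves are not needed to answer the question asked.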